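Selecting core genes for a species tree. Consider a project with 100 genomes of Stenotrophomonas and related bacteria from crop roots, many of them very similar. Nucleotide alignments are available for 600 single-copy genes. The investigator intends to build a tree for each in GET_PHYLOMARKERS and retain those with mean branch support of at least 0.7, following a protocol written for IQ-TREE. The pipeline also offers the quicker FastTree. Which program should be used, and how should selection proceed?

Use IQ-TREE for this step, because a support cutoff need not transfer between programs. On data of this kind, FastTree's SH-like supports can average much higher than IQ-TREE's SH-aLRT values. A cutoff that retains about half the loci with IQ-TREE can retain about nine-tenths with FastTree, leaving the filter nearly inactive. More thorough searching does not close the gap. FastTree's simpler model may overstate support, or the programs may treat identical sequences and near-zero branches differently, but the cause is unsettled.

First, infer each gene tree in IQ-TREE with ModelFinder, `-fast` and SH-aLRT supports. Second, calculate its score as the sum of internal branch supports divided by 100 times the number of those branches. Retain loci scoring at least 0.7, a serviceable value that has not been shown to be optimal. Third, check the fraction retained and report it together with the program and cutoff. A filter that passes almost everything contributes little, although discarding more loci does not necessarily improve the species tree.

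The cost is time. With default searches, building both gene trees and the species tree in IQ-TREE can take about six times as long. Where that is prohibitive, analyse 30–50 loci with both programs, express the supports on the same scale, and compare decisions and rankings.

When the decisions agree, FastTree can be used with the existing cutoff. When scores shift but rankings agree, try adjusting its cutoff to match IQ-TREE's decisions, and verify this unproven correction on other loci. When rankings differ substantially, no cutoff will select the same set, so remain with IQ-TREE.

FastTree is still suitable for a quick look at major groups or redundant genomes, and needs no adjustment when supports neither select nor weight loci. Here they determine which of the 600 genes survive, so use IQ-TREE unless FastTree has been shown to make the same choices on these alignments.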